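Read hastily, a bacterial CRISPR interference screen seems to come with free negative controls: the guides that bind the template strand and supposedly silence nothing. In fact they lower expression a little, which for ribosomal genes is enough to raise stress tolerance. A baseline built from them is skewed.

Whenever "much weaker" is rounded down to "inactive", a sensitive process can expose the difference.

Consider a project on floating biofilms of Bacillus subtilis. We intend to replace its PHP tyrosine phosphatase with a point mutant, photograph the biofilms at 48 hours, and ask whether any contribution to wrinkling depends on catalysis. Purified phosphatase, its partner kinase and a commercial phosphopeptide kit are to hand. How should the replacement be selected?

The point mutant is our template-strand guide, a presumed blank, and wrinkling might need as little activity as the ribosomal response does. Normal biofilms would then persuade us, falsely, that catalysis is irrelevant.

The kit offers no protection. A related enzyme mutated at a metal-binding histidine is silent on phosphopeptide and pNPP, but given ample enzyme and time it dephosphorylates its kinase much as wild type does. Whether the Bacillus protein does so needs checking. Prepare several variants, with the catalytic arginine as first choice, and incubate 5 µg with 5 µg of autophosphorylated kinase for two hours in a manganese buffer where wild type works well. Divide the phosphotyrosine-to-kinase ratio by that without enzyme, and take forward a stable, folded variant that scores near one.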